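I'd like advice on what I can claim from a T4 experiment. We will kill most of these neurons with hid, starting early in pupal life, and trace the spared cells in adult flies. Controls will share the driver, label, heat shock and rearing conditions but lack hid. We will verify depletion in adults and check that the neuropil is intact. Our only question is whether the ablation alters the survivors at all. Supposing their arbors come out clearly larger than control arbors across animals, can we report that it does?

Yes, report the enlargement as an effect of the ablation, using the adult comparison you have planned. Trace both groups in the same way, compare arbor sizes with the animal as the unit of replication, and give the difference with its uncertainty alongside your depletion and tissue checks.

Adult verification becomes misleading when someone finds an unchanged feature and concludes that it developed without the ablated cells. After hid comes on in pupal T4, a substantial share of the dendritic signal persists for days, even though adults retain almost none. That kind of conclusion requires measuring loss against same-stage controls during growth.

Your claim rests on a clear change relative to matched controls. Whatever material lingered while the arbors grew, the manipulation was sufficient to alter them, so a pupal time course could not overturn the answer. Spared T4 dendrites are known to overgrow after such ablation. Release from restraint by neighbours is one possible explanation, but your claim does not depend on it. Go ahead, and state that ablation causes the survivors to overgrow.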